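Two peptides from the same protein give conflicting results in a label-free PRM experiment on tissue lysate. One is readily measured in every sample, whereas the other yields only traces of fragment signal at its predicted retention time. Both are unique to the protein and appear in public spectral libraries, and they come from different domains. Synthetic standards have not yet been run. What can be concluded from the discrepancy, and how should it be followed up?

The discrepancy alone says little about the protein. Equimolar peptides can differ a hundredfold in response, and a library entry shows only that a peptide was detected somewhere. The strong peptide supports the protein's presence, pending confirmation, while the traces should not be quantified.

Obtain heavy versions of both, run them alone and spiked into the digest at about 10 to 50 fmol per injection, and acquire unscheduled. That separates the main possibilities:

1. The peptide responds poorly. A standard that is weak alone suggests poor ionization, adsorption or the wrong charge state, while one that is weak only in lysate indicates suppression. Try other charge states or replace the peptide.
2. The retention prediction is wrong. If the standard elutes elsewhere, move the window and look for coeluting endogenous signal with matching fragment ratios.
3. Digestion or modification is removing the expected form. If the standard is clear but the endogenous peptide is missing, search discovery data for missed cleavages and modified forms, and try a digestion time course.
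4. The domains really differ in abundance through splicing or proteolysis. Check the annotations, then test two or three more peptides per domain or blot with antibodies against each region.

While waiting for standards, add other peptides from the protein to the method. Until some agree with the strong one, report its results as provisional and based on a single peptide.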